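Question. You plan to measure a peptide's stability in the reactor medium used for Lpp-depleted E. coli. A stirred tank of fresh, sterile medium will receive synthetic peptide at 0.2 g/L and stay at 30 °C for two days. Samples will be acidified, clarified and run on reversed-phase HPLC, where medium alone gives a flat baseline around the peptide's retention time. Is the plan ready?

Model answer. Medium components might be expected to overlap the peak, but the flat baseline excludes that.

The plan does rely on a mild treatment reaching all of its target, and anything shielded from such a treatment reads low. In fish retinas, cells under leftover eye jelly stain faintly and are missed, probably making dense regions look sparse. Likewise, acid treatment and HPLC can miss nearly all the peptide from strongly Lpp-depleted reactor cultures, probably because outer membrane vesicles enclose it.

That requires cells to make the vesicles, and this tank has none. The peptide goes straight into fresh medium, as exposed as the calibration standard. The plan is therefore ready. Acidify, clarify and inject as proposed, convert peak areas with the standard curve, and express each concentration as a fraction of the starting value.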